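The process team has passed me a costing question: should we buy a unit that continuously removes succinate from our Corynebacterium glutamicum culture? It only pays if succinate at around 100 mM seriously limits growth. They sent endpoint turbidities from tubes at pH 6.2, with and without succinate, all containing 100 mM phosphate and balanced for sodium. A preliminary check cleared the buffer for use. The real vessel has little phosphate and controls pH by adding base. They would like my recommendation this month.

First I must get succinate tested at 0, 10, 50 and 100 mM added phosphate, with a succinate-free partner at every level. An acid can look strongly inhibitory in concentrated buffer yet be neutral or mildly helpful without it, even when that buffer is harmless alone. Their preliminary check cannot exclude this, and I could end up buying equipment for a problem our vessel doesn't have.

I'll use three independent seed cultures and cell-free blanks. Each finished medium gets adjusted to 6.2, with pH readings after sterilization and gas equilibration and at the end.

The sodium balancing goes, because that salt may be an extra stress. Nor does it balance ionic strength, since much of the succinate is doubly charged. I'll tabulate I = ½Σcz² over all ions, counterions and titrant included, where c is molarity and z is charge. Each dissociation follows base/acid = 10^(pH − pKa). One separate sodium chloride control will match succinate's ionic strength. Another treatment will contain succinate, with salt supplying the ionic strength that phosphate would have added.

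For analysis, I want blank-corrected turbidity with succinate divided by turbidity without it, level by level. A changing ratio would point to an interaction, which I'll test in a model containing succinate, buffer and their interaction. Ionic strength belongs in a second model because it mostly follows from those two.

The costing should rest on the least buffer that keeps pH within 0.2–0.3 units, as long as the levels beside it tell the same story. If the tubes drift, I'll cut the glucose, sample sooner or use a titrated bench vessel. If the effect depends on phosphate, the team gets every estimate with its final pH, since drift might be the reason.

I have no evidence yet that our strain behaves this way, and ionic, osmotic and phosphate-specific causes are all possible. I'll confirm under vessel conditions before signing off.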